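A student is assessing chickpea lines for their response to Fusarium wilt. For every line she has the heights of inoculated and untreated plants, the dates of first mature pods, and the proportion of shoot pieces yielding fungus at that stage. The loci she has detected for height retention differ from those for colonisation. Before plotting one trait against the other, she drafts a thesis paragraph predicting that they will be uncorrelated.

Question 1. What should she work out before making that prediction?

Answer. She should estimate the indirect path through development time, which can connect traits whose detected loci differ. Let D be days to maturity in untreated plants, H the ratio of inoculated to untreated mean height, and C colonisation. That path predicts a correlation of r(H,D) × r(C,D).

Question 2. Suppose r(H,D) were −0.5 and r(C,D) were −0.6. What would follow?

Answer. The product would be +0.3. Late lines would tend to be more stunted but less invaded, so choosing the healthiest-looking lines would mildly favour fungal spread. Arabidopsis with Verticillium can show this pattern, but only her own data can supply the signs for chickpea.

Question 3. How can she tell whether timing could account for an observed correlation?

Answer. She subtracts the product from the observed r(H,C) and divides by √[(1 − r(H,D)²)(1 − r(C,D)²)], resampling lines with replacement to obtain an interval. A partial correlation close to zero fits that explanation without demonstrating causation. She should still measure and select for both traits.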